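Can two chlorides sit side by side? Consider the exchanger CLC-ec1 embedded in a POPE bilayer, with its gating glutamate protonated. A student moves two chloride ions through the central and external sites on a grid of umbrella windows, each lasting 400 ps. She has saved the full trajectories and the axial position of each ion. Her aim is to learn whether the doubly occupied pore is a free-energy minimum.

An ion's free-energy map can depend on a side chain it never touches, because that residue's backbone coordinates it. Here the residue is F357, whose χ1 flips too rarely to equilibrate in 400 ps. Leaving it free can erase the two-ion minimum even when histograms overlap well. The student should compute two separate maps, restraining χ1 near −160° in every window of one and near −70° throughout the other. She should then compute the χ1 free-energy profile at each fixed occupancy, checking that an occupancy stabilized by a rotamer also favors it. Each map describes only its own rotamer.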